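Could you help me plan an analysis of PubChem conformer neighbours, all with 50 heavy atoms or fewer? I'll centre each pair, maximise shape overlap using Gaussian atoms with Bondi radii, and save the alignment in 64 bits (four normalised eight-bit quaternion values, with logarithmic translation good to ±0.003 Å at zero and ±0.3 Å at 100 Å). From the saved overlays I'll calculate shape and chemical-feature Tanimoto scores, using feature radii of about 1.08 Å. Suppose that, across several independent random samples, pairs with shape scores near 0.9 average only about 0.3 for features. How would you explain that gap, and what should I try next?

Because the feature Gaussians are narrow, I would first ask whether saving the alignment blurs them. Eight-bit quaternion components give a rotation error of roughly half a degree, moving a feature 5 Å from the centre by about 0.04 Å. Centred pairs need small translations, where your encoding is most precise. Features must shift by something approaching 1 Å to lose most of their overlap, so rounding should cost around a percent or less.

The optimisation target matters more. Shape overlap ignores chemistry, and a nearly symmetric molecule can fit almost equally well in a flipped pose that mismatches its features. This will depress some scores, although many pairs will simply lack corresponding groups.

I would read the gap as real. Shape is a forgiving measure summed over all heavy atoms, whereas features are sparse and must match in both type and position, so 0.9 alongside 0.3 is unsurprising. Next, reoptimise a subset for combined shape and feature overlap from several starting orientations, and compare the result with the maximum allowed by each pair's feature counts. Pairs that improve were limited by pose, while those that stay low differ in feature content or arrangement. More storage bits should make no useful difference.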